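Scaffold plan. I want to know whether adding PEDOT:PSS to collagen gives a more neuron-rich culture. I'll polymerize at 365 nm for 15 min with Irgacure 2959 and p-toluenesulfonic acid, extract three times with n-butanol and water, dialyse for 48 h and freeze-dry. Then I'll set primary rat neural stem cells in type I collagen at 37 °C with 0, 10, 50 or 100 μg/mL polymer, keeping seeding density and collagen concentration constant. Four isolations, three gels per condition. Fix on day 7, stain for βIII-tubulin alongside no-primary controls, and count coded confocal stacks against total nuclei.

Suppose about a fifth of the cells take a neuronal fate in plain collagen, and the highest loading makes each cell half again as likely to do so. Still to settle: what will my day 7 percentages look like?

Half again on a fate probability of 0.20 gives me 0.30, so I need to work out whether anything separates those probabilities from the fractions counted a week later.

My first thought is toxicity, since residual acid, monomer, photoinitiator or butanol could kill stem cells and enrich for neurons without changing fate. But these are small molecules, and three extractions, 48 hours of dialysis and freeze-drying should remove most of them. The polymer itself is only 0.01% by weight per volume at the top loading, and PEDOT:PSS is generally well tolerated. To turn 20% into 30% through death alone, I would have to lose about 40% of the non-neuronal cells while sparing every neuron. That seems unlikely after this cleanup, and it would show as roughly a third fewer nuclei per imaged volume.

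I also wonder about division, because neurons stop cycling while other cells can continue. One extra doubling of the entire non-neuronal population would turn 20% and 30% into about 11% and 18%. That would matter if the gels were kept in expansion medium with EGF and FGF2. Under ordinary differentiation conditions, which I take to be the intention, division slows and neuronal precursors also divide before maturing, so I expect a much smaller imbalance. Even that full extra doubling preserves the enrichment.

Could the dark polymer hide stained cells? At this concentration, over a confocal depth of roughly 100 μm, I would expect light losses of a few percent at most, too little to turn a clearly βIII-tubulin-positive cell negative.

I therefore expect about 20% βIII-tubulin-positive cells in plain collagen and about 30% at 100 μg/mL, a gain of roughly ten percentage points. The 10 and 50 μg/mL gels will probably fall between those values, although the supposition doesn't fix the shape of the dose response.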